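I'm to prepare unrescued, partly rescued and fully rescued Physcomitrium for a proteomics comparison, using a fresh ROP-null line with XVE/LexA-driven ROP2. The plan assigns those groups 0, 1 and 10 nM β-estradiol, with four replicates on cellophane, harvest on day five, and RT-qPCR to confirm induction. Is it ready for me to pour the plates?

The groups have been named for their outcomes before anyone has measured which input gives which outcome. A setting that looks modest on paper can already be at the top of a response, and the largest one chosen can still be short of it.

My middle group could thus be nearly normal. I'd be comparing two equivalent samples and concluding that partial activity restores the whole proteome. With this system, all the intermediate stages can lie below 1 nM, some only twofold apart. Other lines need far more inducer, and with no known explanation I can't predict ours.

It needs a pilot first: 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, with a 1 µM plate before I accept any ceiling or reject the line. If that plate adds expression or rescue, I'll fill in from 1 nM upward. I can't define the groups by transcript percentages, because low doses may be unresolved and the maximum may be only about half the wild-type family total. I'll pick the harvest doses by cell shape, subapical cell length and caulonema frequency.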